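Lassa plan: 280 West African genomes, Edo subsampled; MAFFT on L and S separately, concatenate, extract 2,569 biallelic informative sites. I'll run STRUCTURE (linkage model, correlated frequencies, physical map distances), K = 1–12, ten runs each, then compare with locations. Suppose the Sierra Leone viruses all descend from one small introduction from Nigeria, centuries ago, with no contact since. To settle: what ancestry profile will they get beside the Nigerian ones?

The obvious expectation is a separate Sierra Leone cluster. A small founding population followed by centuries of isolation leaves many alleles fixed there that are rare or absent in Nigeria. STRUCTURE groups by present allele frequencies, so Nigerian descent need not appear as Nigerian ancestry.

Could linkage undo this? Lassa rarely recombines, and the linkage model handles correlations from admixture, so these 2,569 sites are far from independent. That can exaggerate confidence and favour extra clusters corresponding to subclades. To change this prediction, though, it would have to group Sierra Leone genomes with Nigerian ones despite their differences. Here the linked sites repeatedly mark the same founder branch, which reinforces the separation.

The expectation holds. Once K is large enough to separate the main lineages, Sierra Leone genomes should draw nearly all their ancestry from their own component, probably with a high drift parameter (F), and almost none from the Nigerian components. Higher K may subdivide them, but they will still look like a distinct, unmixed population.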